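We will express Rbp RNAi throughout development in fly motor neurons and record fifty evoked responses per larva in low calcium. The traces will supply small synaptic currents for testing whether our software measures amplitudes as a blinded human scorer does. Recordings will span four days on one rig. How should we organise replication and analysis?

Suppressing one part of a system for days can deplete others, making the target seem more important than it is. That may well happen here: Rbp RNAi also reduces cac and Rim and takes unc-13 mRNA to about half. Any claim about Rbp's own role would require measuring them.

Your comparison, though, is between two readings of the same trace. Whichever proteins made the current small, software and scorer see identical data, so proceed without a partner panel.

1. Record several larvae each day, covering the amplitudes of interest.
2. Score every trace by both methods.
3. Plot their difference against their mean.
4. Estimate agreement, allowing for clustering within larvae.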